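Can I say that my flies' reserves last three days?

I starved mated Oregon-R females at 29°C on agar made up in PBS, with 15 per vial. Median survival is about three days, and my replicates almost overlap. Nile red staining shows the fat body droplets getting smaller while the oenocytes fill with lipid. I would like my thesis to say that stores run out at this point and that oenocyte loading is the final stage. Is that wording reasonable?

**Best answer:** Neither claim follows yet. PBS can shorten survival by days relative to what reserves allow, however tight your replicates are. Repeat on the holidic diet's mineral base, where experiments can stretch to about ten days (an upper range, not a median).

Autoclave 20 g agar in 850 mL water. At 60°C, add 100 mL sterile buffer (3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃). Using separate stocks, add CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg). Make up to one litre. Do verify my recalled amounts.

Flip vials every other day, count deaths twice daily, and dissect through at least day seven. Expect oenocyte droplets to decline later, with small droplets appearing in neighbouring fat body after about day five.

This rests on little evidence, so include PBS, water agar and pH-matched mineral agar lacking acetic acid, which carries a few calories. Only write "run out" after measuring triglyceride and glycogen near death.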